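To learn whether a fungicide signals through a particular sensor, one treats a fungus lacking that sensor. At very high fludioxonil doses the mutant responds anyway, by an unknown route, and the sensor looks less important than it is.

I also read about Alix, a protein with two attachment points on its partner Gag. A mutant that has lost one still passes a binding test by using the other. The mechanisms differ, but both assays stay positive after a real loss.

Now for my own job.

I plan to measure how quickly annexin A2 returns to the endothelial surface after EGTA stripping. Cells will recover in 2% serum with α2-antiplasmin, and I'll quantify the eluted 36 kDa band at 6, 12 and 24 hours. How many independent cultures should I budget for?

I too am shutting one route and trusting an endpoint. Plasmin is my sensor, or my broken attachment, and any other protease is the way round. Continued clipping would make recovery look too small, and replication would only make that error more precise.

Such a protease is present in these cultures. A chymotrypsin-like activity, probably from serum, can generate most of the 33 kDa form, while plasmin yields a nearly identical fragment. Blocking either leaves the other working.

So I'll add 30 µM fresh chymostatin with 0.66 µM α2-antiplasmin from the start, and pilot the pair against single inhibitors and none. I'll blot the medium too, since plasmin inhibition increases annexin A2 release. Once fragments are faint, I'll set the replicate number from the variation among doubly protected cultures.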